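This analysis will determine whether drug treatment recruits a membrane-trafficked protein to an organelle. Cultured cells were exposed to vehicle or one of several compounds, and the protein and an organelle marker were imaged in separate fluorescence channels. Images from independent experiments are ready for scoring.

We will first examine intensity profiles across organelles under every treatment. Protein recruited alongside an organelle can escape overlap and within-mask measurements, and can appear depleted when a surrounding ring serves as background.

Where all peaks coincide, we will use overlap. Otherwise, we will score every condition for proximity, averaging min(m/p, p/m) × (m + p)/(2u) across sliding windows containing both thresholded signals. Here m, p and u are organelle, protein and union pixel counts, with window size fixed on pilot controls. Unchanged overlap alone will not exclude adjacent recruitment.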